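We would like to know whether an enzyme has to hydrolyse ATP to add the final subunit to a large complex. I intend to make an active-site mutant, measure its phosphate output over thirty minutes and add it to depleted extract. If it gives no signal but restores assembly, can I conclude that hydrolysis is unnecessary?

Phosphate signals build up as enzymes cycle and release products. One cleavage with retained products can go unseen, yet may suffice for assembly.

Give excess wild-type, mutant and binding-deficient protein alpha-labelled ATP, with and without the complex. Denature timed aliquots and count all ADP, monitoring free phosphate too. If your mutant outproduces the binding-deficient control, it splits ATP. Then try stalled complexes with buffer, ATP or non-hydrolysable AMP-PNP, where stimulation by the analogue argues against needing hydrolysis. On rescue alone, report only that the mutant supports assembly.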